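Anti-HRP antibody outlines every nerve branch on a fruit fly's flight muscle, including branches whose synapses are decaying. In ageing mutants that fly poorly, the outlines often stay as long as ever, or lengthen. Evidence that a structure exists will overrate its health whenever function demands more than existence.

**Exercise**

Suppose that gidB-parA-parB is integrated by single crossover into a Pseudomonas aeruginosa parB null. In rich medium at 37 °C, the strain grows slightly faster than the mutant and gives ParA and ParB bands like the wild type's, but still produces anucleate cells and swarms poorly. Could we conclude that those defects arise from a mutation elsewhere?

**Solution**

That inference treats existence as function. The bands are equivalent to the nerve outlines, and working chromosome partition to intact synapses. Assuming that partition has been repaired would overrate the rescue and could wrongly exonerate parB.

No such conclusion follows. Although the evidence is sparse and the cause unknown, these integrants can keep their segregation and motility defects despite normal-looking proteins, and recover once the native locus is restored.

Make that restoration the deciding test. Select a second crossover using sacB, and confirm by PCR and sequencing that no vector, duplication or mutant allele remains. Score swarming and at least 5,000 cells against matched controls. Recovery places the defects in the replaced region, whereas continued failure points elsewhere.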